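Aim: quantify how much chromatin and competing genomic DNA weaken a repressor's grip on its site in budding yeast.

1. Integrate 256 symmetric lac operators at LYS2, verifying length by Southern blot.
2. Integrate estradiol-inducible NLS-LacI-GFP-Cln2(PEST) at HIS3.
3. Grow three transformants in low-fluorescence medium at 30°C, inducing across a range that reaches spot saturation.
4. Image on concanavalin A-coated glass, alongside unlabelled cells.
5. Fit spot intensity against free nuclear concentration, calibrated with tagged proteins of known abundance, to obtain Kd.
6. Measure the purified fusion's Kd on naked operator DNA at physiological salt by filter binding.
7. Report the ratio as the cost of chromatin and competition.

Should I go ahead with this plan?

For the final ratio to mean what we want, chromatin and competing DNA must be the main differences between the two measurements. So let's take one repressor from synthesis to its departure from the operator.

It can bind DNA before its GFP matures. With the Cln2 degron giving a half-life of roughly half an hour, a substantial share may be destroyed before ever fluorescing. That share largely cancels when we scale the spot to saturation, but stable calibration proteins would make us underestimate nuclear concentration, and hence Kd.

Once bound, the repressor leaves a filter-binding complex only by dissociating. In the cell, it may also be removed for degradation, making the apparent Kd roughly the sum of the dissociation and removal rates divided by the association rate. Removal would hardly matter for a factor that lets go in seconds. LacI, however, can hold a symmetric operator for roughly tens of minutes or longer, depending on conditions, so turnover could rival dissociation. We would then blame chromatin for weakening caused by our own tag. The two degron effects run in opposite directions, but we cannot assume they cancel.

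The array also soaks up protein, since 256 sites in a nucleus of roughly three femtolitres amount to about 140 nM. Fitting against free rather than total concentration handles that, provided the diffuse signal at half saturation exceeds the unlabelled background. Diffuse fluorescence includes repressor bound nonspecifically to genomic DNA, but that is the competition we want to capture. The Southern blot covers starting array length.

I would make one change before proceeding: remove the PEST sequence, using the same stable fusion in cells and in filter binding, with estradiol setting its level. I am fairly confident the degron risks distorting the ratio, though unsure by how much. Replication will still displace some repressor, so the result remains an apparent cost in growing cells.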